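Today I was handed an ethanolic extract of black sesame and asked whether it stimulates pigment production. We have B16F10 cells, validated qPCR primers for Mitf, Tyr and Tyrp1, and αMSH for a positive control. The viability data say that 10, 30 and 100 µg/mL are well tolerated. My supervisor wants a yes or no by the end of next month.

What would a "no" mean here? Melanocytes in skin receive αMSH and other signals from keratinocytes, and my dishes contain no keratinocytes. If sesame amplifies those signals, all three genes could stay flat. My positive control would still work, since it brings its own signal. I need to give the extract something to amplify.

1. I will titrate αMSH from 0.02 to 20 nM and pick the highest dose that leaves transcripts, tyrosinase activity and melanin at baseline. My first guess for this priming dose is 0.2 nM. Full stimulation could hide the effect.
2. I will plate vehicle, priming alone, 20 nM αMSH, and all three extract doses with and without priming, keeping ethanol equal throughout.
3. Extract and hormone will go in together, in phenol red-free medium, and I will collect RNA at 72 hours.
4. The positive control should raise Mitf and Tyr, though Tyrp1 may not follow. If priming alone raises anything, I will lower it and repeat.
5. I will calculate 2^(−ΔΔCt), comparing primed extract with priming alone and unprimed extract with vehicle. The extract-by-αMSH interaction in a two-way ANOVA on ΔCt will test whether the effect depends on priming.
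6. I will confirm a dose-dependent hit in primed cells by L-DOPA oxidation at 475 nm and by cellular and secreted melanin at 405 nm, subtracting extract blanks and normalizing to protein.

If sesame works only with priming, I will call it a potentiator, and keratinocyte co-culture could provide a second model. The evidence for this approach is narrow, and I don't know how often it rescues a negative, but my paired wells will answer that for this extract. Neither outcome will tell me what happens in human skin.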